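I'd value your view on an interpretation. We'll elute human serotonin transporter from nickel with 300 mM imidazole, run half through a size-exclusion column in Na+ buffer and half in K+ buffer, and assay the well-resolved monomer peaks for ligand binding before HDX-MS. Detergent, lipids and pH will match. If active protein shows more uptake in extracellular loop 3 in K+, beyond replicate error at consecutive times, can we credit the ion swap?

With two conditions descended from one eluate, I first check whether the eluent reaches the measurement. A compound present in both can still disturb only one, and so pose as the effect under study. Imidazole does that to this transporter, although we don't know how: it enhances exchange in K+, loop 3 included, and has little effect in Na+.

To do so, it must still be there during equilibration or labeling. Your columns separate the protein from small solutes and deliver it in the target buffers, so the imidazole is gone before either begins. You need no further control for it.

Yes, then, you could credit the swap. Run the experiment as written and, given that result, report that loop 3 exchanges more in K+ than in Na+, consistent with greater flexibility or exposure.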